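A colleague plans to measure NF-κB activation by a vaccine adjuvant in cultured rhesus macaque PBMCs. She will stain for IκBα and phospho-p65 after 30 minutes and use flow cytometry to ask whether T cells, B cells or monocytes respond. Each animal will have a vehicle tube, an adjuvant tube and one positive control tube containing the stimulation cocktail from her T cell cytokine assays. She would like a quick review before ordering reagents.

The main change I recommend is a separate monocyte control. Her cocktail is presumably PMA plus ionomycin, and she shouldn't count on it to cover every lineage. In cultured PBMCs from healthy humans, 50 nM PMA for 30 minutes gives no robust NF-κB response in monocytes, whereas LPS activates them strongly. A flat monocyte histogram could therefore lead her to reject a working stain.

In those human cultures, PMA by itself lowers IκBα and raises phospho-p65 in essentially all T and B cells. Ionomycin supplies the calcium signal for readouts such as IL-2, but this shift occurs without it.

The pattern can't be assumed in macaques, so she should confirm it in one animal, using cross-reactive antibodies. That takes four tubes, each held at 37°C for 30 minutes: vehicle, 50 nM PMA, PMA plus ionomycin, and 100 ng/mL ultrapure LPS. She should compare each lineage with its own vehicle sample and count the monocytes recovered. Her starting design should be PMA alone for T and B cells, with LPS for monocytes.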